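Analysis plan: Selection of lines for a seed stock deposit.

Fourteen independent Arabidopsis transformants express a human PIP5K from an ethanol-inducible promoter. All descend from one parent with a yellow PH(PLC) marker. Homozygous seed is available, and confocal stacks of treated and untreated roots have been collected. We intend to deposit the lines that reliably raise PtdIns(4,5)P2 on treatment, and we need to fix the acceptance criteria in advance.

Acceptance will rest on direct lipid measurement of all fourteen lines, with no preselection from the stacks. In roots, PH(PLC) may show no membrane recruitment even when the induced kinase produces a very large increase, so an imaging filter could eliminate the most useful stocks.

Sampling will cover every transformant and the parent, with and without ethanol, using three or more pools of three six-day-old seedlings. Pools will receive 10 µCi of ³²P-orthophosphate for approximately 20 hours before extraction, thin-layer chromatography, and phosphorimaging.

The endpoints will be treated/mock fold changes in PtdInsP2, PtdInsP, and the PtdInsP2/PtdInsP ratio, with each lipid normalized to total labeled phospholipid.

A line will pass if its untreated levels match the parent's and both PtdInsP2 and the ratio increase reproducibly beyond the parental response. The working threshold is twofold. As this is unvalidated, we will check it against replicate scatter.

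Passing lines will undergo dose and time courses. Displacement of a separately colored PH(FAPP1) from the plasma membrane will count only as supporting evidence of substrate use.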